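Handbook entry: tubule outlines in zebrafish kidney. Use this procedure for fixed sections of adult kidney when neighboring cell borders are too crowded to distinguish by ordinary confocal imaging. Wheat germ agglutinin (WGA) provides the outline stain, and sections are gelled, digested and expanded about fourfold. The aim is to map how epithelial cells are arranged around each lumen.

1. Stain with biotinylated WGA and wash. Even bright fluorescent WGA can wash out, because it has few lysines for Acryloyl-X to anchor. Antibody retention figures do not apply.
2. Bind acrylamide-modified streptavidin overnight before gelation, then wash. It copolymerizes and preserves the pattern.
3. Anchor with Acryloyl-X, gel, digest and rinse away the protease.
4. Add biotin-coupled fluorophore overnight, wash and expand. Late addition spares the dye from polymerization damage.
5. Pilot beside direct WGA and a no-WGA control, since results elsewhere are mixed, this tissue needs testing and kidney contains endogenous biotin.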